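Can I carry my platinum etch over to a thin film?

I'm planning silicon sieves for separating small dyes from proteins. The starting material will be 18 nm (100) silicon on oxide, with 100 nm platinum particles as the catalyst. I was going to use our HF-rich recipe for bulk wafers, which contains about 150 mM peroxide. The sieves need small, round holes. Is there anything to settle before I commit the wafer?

Settle the peroxide level with two chips. On a film like yours, 200 nm gold moves sideways at around 155 mM peroxide even in 19 M HF, cutting slits under 10 nm wide and up to micrometers long. At about 20 mM it makes round pores. If platinum behaves as gold does, your bulk recipe will slit the sieves and less peroxide will help.

Etch one chip in your own bath and another in fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume, which is about 19 M HF and 20 mM peroxide. Tape the backs and allow each 60 seconds, using 20 µL for a 5 × 7.5 mm piece. Full HF precautions are essential, as slight skin exposure can kill.

Compare slits and circular oxide undercuts in SEM views spanning several micrometers. With gold, the undercuts are about 200–300 nm wide, and some good pores have tracks nearby.

If neither bath gives pores without slits, hold the wafer back. Keep your recipe if it does, and switch if only the low-peroxide bath does.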